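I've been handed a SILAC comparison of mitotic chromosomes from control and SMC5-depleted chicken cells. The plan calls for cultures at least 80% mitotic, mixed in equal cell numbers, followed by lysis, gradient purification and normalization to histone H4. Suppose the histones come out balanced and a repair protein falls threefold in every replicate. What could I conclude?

Contaminating nuclei are the obvious worry, but that mitotic index is high enough to keep them down. I pause longer over purifying after mixing. If one population withstands a cleanup less well, everything it carries looks scarce. That needs unequal recovery, as happens after condensin depletion: about half the mutant chromosomes go missing relative to controls, probably through fragility, and H4 normalization alone may not repair the ratios. There I would isolate separately, mix equal DNA, and then normalize.

But I am depleting SMC5, for which early mixing works in these cells. Balanced raw histone ratios would be just what comparable recovery predicts. I could conclude that the isolated chromosomes carry about a third as much of the repair protein after SMC5 depletion. I'll mix the cells, purify them together and normalize to H4 as written.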